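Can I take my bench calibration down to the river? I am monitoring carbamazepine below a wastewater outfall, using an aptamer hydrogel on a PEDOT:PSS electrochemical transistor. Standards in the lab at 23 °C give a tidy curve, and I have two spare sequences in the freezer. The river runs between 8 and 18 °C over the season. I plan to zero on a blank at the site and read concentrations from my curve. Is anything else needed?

With an uncharged analyte such as carbamazepine, transistor output records how binding reshapes the DNA layer. A layer that contracts lowers your output, one that extends raises it, and one already in its binding shape gives nothing. Because temperature sets the starting shape, a cold sensor may go quiet or run backward while still capturing the drug. A site blank only removes the offset.

Test all three sequences in drug-free river water at 8, 12, 15, 18 and 23 °C. From a steady baseline, step up the concentration c every 15 minutes or so, in triplicate, alongside a nonbinding strand. Compare temperatures on the same device.

For each temperature, fit S = Smax·c/(K + c), keeping the sign of the output change S and its plateau Smax. K is the half-saturation concentration. Deploy a sequence that responds reproducibly throughout your range, log the water temperature, and use the matching parameters in c = K·S/(Smax − S) below saturation.

Reversal is documented only narrowly, for cortisol aptamers in buffer. These runs will show whether yours does it.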